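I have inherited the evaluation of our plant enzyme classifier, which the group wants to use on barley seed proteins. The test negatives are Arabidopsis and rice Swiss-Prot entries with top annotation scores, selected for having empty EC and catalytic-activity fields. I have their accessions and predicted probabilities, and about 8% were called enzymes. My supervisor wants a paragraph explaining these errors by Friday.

Most people would start by looking up the most confident mistakes. But confidence cannot separate a wrong label from a wrong prediction, and reading only flagged entries gives me no comparison. Empty fields never established that these proteins lack activity, however thorough the entries look.

So I will cover the predictions and collect the latest names, families, reactions, EC numbers, Gene Ontology terms, qualifiers and cautions for every negative. My rules must catch inhibitors, pseudoenzymes and noncatalytic subunits first, or an amylase inhibitor will pass as an amylase.

Explicit catalytic annotation then earns "enzyme", while a suggestive name or family earns "likely enzyme". "Nonenzyme" needs a known role, such as storage, with nothing pointing to catalysis. Anything unclear stays "uncertain". I will spot-check all four.

Then I can compare counts, mean probabilities and flagged fractions. Calls concentrated in the enzyme grades would implicate our labels. Friday's paragraph will describe the 8% as calls among proteins lacking enzyme annotation, alongside the supported-nonenzyme rate with and without uncertain entries. How much mislabeling explains in plants is something I must measure.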